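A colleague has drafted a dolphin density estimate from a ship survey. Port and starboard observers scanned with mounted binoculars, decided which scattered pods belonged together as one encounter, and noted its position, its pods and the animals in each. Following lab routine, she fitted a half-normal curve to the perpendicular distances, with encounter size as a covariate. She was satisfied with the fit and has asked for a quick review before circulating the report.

The draft needs one more figure before its estimate can be trusted: total pods and total dolphins in equal-width distance bands, using pod positions where available.

An encounter here is an observer's judgment. Pods spread across the bow may become two encounters, one per side, while the same arrangement far abeam becomes one. Encounters then grow scarcer and larger with distance even if distance hides nothing. Her curve would fit that pattern well and compensate for dolphins already in the log. The size covariate cannot distinguish regrouping from real losses, but totals can, because regrouping preserves them.

If the totals hold level out to some distance w, she should replace the curve with a strip estimate, D = N/(2wL), where N counts dolphins inside the strip and L is the distance searched. She should bootstrap transects, both for intervals and to see whether a few huge encounters mask a decline, and confirm that narrower strips agree.

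From a low deck, totals may well fall. In that case she should narrow the strip or fit detection to individual pods, with pod size as a covariate. Either result remains a relative index until surface availability and sighting probability are known.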